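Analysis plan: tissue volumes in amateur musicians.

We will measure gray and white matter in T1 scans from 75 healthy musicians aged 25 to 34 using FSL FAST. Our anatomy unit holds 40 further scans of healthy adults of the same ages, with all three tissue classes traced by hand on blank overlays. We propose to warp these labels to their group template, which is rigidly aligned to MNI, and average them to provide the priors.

The existing labels will be averaged as proposed. Averaging passes on MNI bias when the source segmentations came from FAST runs seeded with MNI priors, even for initialization only. These labels were drawn from scratch, so that route is absent and no replacement segmentation is needed. The template's orientation contributes no tissue probabilities, and the reference group matches our participants in age. We will average each tissue separately, register the maps to each musician, and supply them with `-A` and the transform with `-a`, adding `-P` to retain them through the final classification.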